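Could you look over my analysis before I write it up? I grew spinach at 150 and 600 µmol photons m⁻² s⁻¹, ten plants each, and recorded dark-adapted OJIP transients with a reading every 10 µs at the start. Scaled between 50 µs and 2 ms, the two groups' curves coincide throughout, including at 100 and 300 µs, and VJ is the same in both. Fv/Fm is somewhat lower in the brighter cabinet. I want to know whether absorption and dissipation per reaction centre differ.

The standard JIP-test will serve for this comparison.

Growth light can distort such comparisons when it changes how readily photosystem II units share excitation. Sharing flattens the early rise, so the better-connected group has its fluxes underestimated more. However, the curvature constant used to correct this is calculated entirely from the scaled early rise and VJ, and your groups match in both. Correction would multiply both groups by the same factor and leave their ratio unchanged.

1. For each trace, read F50 and F300 at 50 and 300 µs, FJ at 2 ms, and the maximum Fm.
2. Calculate φ = 1 − F50/Fm, VJ = (FJ − F50)/(Fm − F50) and M0 = 4(F300 − F50)/(Fm − F50).
3. Obtain TR/RC = M0/VJ, ABS/RC = (TR/RC)/φ and DI/RC = ABS/RC − TR/RC.
4. Compare the groups and report the differences with confidence intervals.

Your matching curves imply matching trapping per centre, so any difference in absorption or dissipation reflects the change in φ. Present these as related results.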